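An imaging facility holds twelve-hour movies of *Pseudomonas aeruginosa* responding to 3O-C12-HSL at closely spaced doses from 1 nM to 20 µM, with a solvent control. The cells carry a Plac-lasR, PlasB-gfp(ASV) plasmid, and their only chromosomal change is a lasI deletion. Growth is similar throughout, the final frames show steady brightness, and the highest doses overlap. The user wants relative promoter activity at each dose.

Divide each final, background-subtracted intensity by the high-dose plateau.

Production P, degradation k and growth µ give dF/dt = P − (k + µ)F. Steady brightness therefore equals P/(k + µ), and equal loss rates give F/Fmax = P/Pmax. Even with a six-hour GFP half-life, these movies have settled, and saturation is visible.

Production can vanish when Plac-lasR is the sole receptor source. Here chromosomal lasR remains, so ordinary normalization stands. Reporter performance varies between labs, so check induction against the solvent movie as you go.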